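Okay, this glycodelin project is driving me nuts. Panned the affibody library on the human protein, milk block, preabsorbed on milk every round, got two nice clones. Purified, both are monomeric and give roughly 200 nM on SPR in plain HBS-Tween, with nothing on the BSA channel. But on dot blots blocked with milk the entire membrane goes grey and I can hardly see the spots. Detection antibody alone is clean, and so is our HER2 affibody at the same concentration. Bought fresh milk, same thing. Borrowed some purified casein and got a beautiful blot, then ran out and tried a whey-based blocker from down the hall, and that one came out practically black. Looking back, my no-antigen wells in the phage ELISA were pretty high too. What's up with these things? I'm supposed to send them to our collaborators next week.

Your clones very likely cross-react with beta-lactoglobulin, the main whey protein and a homologue of glycodelin. That explains grey with milk, black with whey and clean with casein, plus the high ELISA blanks. Preabsorption can easily let weak cross-reactive binders through.

To confirm, spot beta-lactoglobulin, glycodelin and BSA, block with purified casein or 3% BSA, and probe with each clone and your HER2 control. Then run beta-lactoglobulin on SPR to compare affinities. If it's negative, probe a blot of separated whey proteins to find the culprit.

You can still send them next week, with that result and instructions to avoid milk and whey. Humans don't make beta-lactoglobulin, so most human samples should be fine. If your collaborators need strict specificity, repan in BSA with excess soluble beta-lactoglobulin as a competitor, and screen against both proteins.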